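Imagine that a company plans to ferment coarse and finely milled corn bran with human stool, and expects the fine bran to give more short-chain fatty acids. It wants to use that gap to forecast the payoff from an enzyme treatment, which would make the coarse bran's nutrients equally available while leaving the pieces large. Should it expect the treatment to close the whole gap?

Test inert particles before promising that, because the treatment could fall short. In human stool communities kept for 24 hours in minimal medium with 5% glucose, plain glass beads modestly boost these acids, and smaller beads boost them more. Results vary from lab to lab, so check yours. Compare fine and coarse beads, at the bran's mass and a much higher one, with bead-free cultures, keeping donors and fermentable carbon the same. If fine beads beat coarse ones at equal mass, access may not explain the whole gap, so don't forecast full recovery.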